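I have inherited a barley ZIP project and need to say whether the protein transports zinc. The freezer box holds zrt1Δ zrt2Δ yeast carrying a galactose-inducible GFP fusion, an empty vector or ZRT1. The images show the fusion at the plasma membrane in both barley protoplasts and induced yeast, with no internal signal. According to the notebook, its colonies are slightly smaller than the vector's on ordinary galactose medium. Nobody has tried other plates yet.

Do those smaller colonies change my plan? They would if this ZIP sat in the ER or Golgi. There it could release stored zinc into the cytosol and apparently slow even an uptake mutant, and I would try rescuing growth with the permeant chelator TPEN. But this protein is at the cell surface, including in the very yeast I will assay. It is not placed to empty the secretory pathway, so ordinary low-zinc complementation is the right test.

I will wash the three strains, match their densities and spot tenfold dilutions on galactose medium made zinc-limiting with EDTA. I need a concentration at which the vector barely grows and the ZRT1 control grows well, so I will pour a short range. A zinc-sufficient plate will show loading and any baseline cost of expression. Several independent transformants will guard against an odd clone.

If the barley construct outgrows the vector under limitation, I will report that it complements the uptake defect, supporting zinc import. If it does not, I will report no detectable complementation under these conditions.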